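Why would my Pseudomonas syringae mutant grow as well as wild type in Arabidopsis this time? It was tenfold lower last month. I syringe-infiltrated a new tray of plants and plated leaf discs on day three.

My best bet is a difference in the plants or their conditions, especially humidity, though one run each way can't tell you which result is right. First compare the absolute counts between runs. If wild type fell, suspect the plants or a weak infection. If the mutant rose, suspect humidity, dose or strain identity.

1. The leaves stayed wetter. Prolonged high humidity or lingering infiltration fluid can partly rescue some virulence mutants. Let leaves dry until the water soaking disappears, usually about an hour, and keep dome use and watering identical between runs.

2. The inoculum was too high. Wild type levels off around 10^7 to 10^8 CFU per square centimeter, letting the mutant catch up. Early leaf collapse is the clue. Use an OD600 of 0.0002, about 10^5 CFU/mL, in 10 mM MgCl2, and plate both inocula.

3. The new tray was stressed or older. Drought, pests or bolting can raise resistance and pull wild type down toward the mutant. Use healthy, unbolted plants at four to five weeks, and choose matching, fully expanded leaves.

4. The mutant culture was mixed up or contaminated with wild type. Test several colonies from your day three plates by PCR or on the mutant's selective antibiotic, which can settle this in a day or two.

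For the repeat, streak both strains fresh from the freezer and infiltrate at the same time of day, using six to eight plants per strain randomized within one tray. Sample on days zero, two and three, treating each plant as one replicate. Day zero confirms equal delivery, and day two catches a defect hidden by the plateau. Include a type III secretion mutant such as hrcC if you have one, since it should finish at least a hundredfold below wild type when the assay is working.

If the difference still comes and goes over three independent runs, try spray inoculation, which often reveals subtler defects, and report all the runs together.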